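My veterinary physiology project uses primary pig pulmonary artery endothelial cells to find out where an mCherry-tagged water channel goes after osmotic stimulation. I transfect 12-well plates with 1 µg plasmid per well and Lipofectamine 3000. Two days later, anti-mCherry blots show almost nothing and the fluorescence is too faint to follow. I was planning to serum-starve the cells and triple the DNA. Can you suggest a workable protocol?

Plasmid that reaches the cytosol is also an innate immune signal. In primary endothelium it is thought to engage cGAS–STING, then TBK1 and IKKε, prompting an interferon response that holds down expression. Tripling the DNA does nothing to relieve this. Keep your fully supplemented medium, lower the dose, and block the kinases for one day with MRT67307.

1. The day before, plate roughly 80,000 cells per well so that they will be 80–90% confluent.
2. Allow 2.5 µg plasmid per million cells, giving 200 ng per well. Put this and 0.4 µL P3000 into 100 µL Opti-MEM. Add 1.5 µL Lipofectamine 3000 diluted in a separate 100 µL, and incubate for 10 minutes.
3. Dose the wells with MRT67307 at 5 µM final and follow straight away with the complexes.
4. Rinse the complexes off within 4 hours, sooner at any sign of stress, because they remain toxic despite the drug. **The replacement medium must also contain 5 µM MRT67307**, as a short pulse is ineffective.
5. Around 24 hours after transfection, wash and return to drug-free medium.
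6. Run your assay at around 48 hours, when the protein will still be present.

Expect about a four- to fivefold gain in human aortic endothelium, but treat pig cells as untested. Try a range from zero to 5 µM with 200 and 400 ng DNA, blot against the drug-free wells, and adopt the smallest amounts that work. Score red cells and viability separately. Avoid BX795, which is inconsistent in endothelial cells and lowers expression when combined with MRT67307.

Empty-vector controls need the same DNA amount and inhibitor schedule. Check the channel's resting location and its response to a known stimulus before interpreting new movements. Washout does not prove that innate signaling has normalized, so confirm this if you add inflammatory, autophagic or metabolic readouts.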